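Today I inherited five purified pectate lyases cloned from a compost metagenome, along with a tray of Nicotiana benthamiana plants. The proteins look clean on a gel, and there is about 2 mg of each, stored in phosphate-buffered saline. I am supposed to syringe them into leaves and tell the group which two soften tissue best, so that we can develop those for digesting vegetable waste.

Injecting the stocks would be quickest, but I would partly be ranking their tolerance of pH 7.4. A strong enzyme that prefers acid or alkali could look dead. Phosphate also precipitates the calcium they need.

So pH curves come first. I'll assay desalted protein from pH 3.8 to 10 in overlapping 50 mM acetate, MES, Tris and glycine, with 0.2% polygalacturonate and 0.1 mM calcium chloride, following absorbance at 235 nm against blanks. Then I'll dialyze each at its own optimum, or the nearest stable pH, spin it, and recheck concentration and activity.

All five go in at 0.4 mg/mL with equal calcium. Buffer can hurt leaves too, so each needs its own final dialysate alongside, plus inactivated enzyme. I'll score softening separately from dry necrosis at five hours and daily for a week, reassay apparent failures, and list each rank with its pH.

Direct evidence for this effect in leaves is slim, so I'll add patches in one common buffer to see how much it matters here.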